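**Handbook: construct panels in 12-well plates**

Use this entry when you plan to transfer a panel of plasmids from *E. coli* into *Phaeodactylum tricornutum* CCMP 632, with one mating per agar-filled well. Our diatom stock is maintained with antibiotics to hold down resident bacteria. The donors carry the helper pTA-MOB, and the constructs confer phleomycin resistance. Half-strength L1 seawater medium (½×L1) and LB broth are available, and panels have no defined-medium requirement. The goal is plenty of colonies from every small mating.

It is customary to grow the alga on plain agar and save LB for the mating, but this loses over half the colonies. With antibiotic-maintained CCMP 632, four days of prior growth on 5% LB more than doubles both the harvest and the colonies per cell.

1. **Pour growth plates and mating wells with ½×L1, 1% agar and 5% LB.** A well holds few cells, so yield per cell matters.
2. **Grow the diatoms on those plates for four days at 18°C with 14 hours of light daily.** LB in the wells does not replace this step.
3. **Resuspend at 5 × 10⁸ cells/mL.** A common density keeps the wells comparable.
4. **Grow donors to an OD600 of 0.8–1.0 and resuspend in SOC medium at 600 µL per 50 mL of culture.** Conjugation needs close contact between cells.
5. **Mix equal volumes of donor and diatoms.** A full plate takes 200 µL of each, so scale down to avoid flooding the wells.
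6. **Spread and incubate for 90 minutes at 30°C in darkness.** This allows plasmid transfer.
7. **Return to growth conditions for two days.** In 12-well matings, this roughly triples the colonies compared with one day, and selecting at once gives almost none.
8. **Resuspend in L1 and spread a portion on LB-free ½×L1 agar with 20 µg/mL phleomycin.** Resistant colonies need 7–10 days to grow.

*"Do we actually know why an alga does better on bacterial broth?"*

The cause is unsettled. LB might alter the diatom's own physiology, or it might work through the bacteria that remain in the culture. The steps are the same under either explanation, so grow our stock with LB before every panel.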